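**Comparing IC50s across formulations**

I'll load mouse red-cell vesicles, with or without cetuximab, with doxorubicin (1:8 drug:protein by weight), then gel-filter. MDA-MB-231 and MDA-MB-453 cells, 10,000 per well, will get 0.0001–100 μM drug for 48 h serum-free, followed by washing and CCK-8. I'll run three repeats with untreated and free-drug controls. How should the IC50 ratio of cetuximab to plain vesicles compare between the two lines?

Cetuximab binds EGFR, increasing vesicle attachment and uptake in cells that display it. MDA-MB-231 cells have abundant EGFR, whereas MDA-MB-453 cells have very little. Taking a ratio within each line largely cancels their different intrinsic sensitivities to doxorubicin.

Could the coated carrier lower viability by itself? At your loading ratio, 1 μM doxorubicin comes with roughly 4 μg/mL of vesicle protein, or a few times that if loading is incomplete. Red-cell membrane should be benign at those levels, around where the IC50s are likely to fall, and both formulations contain it. The antibody would therefore have to be toxic, but MDA-MB-231 has activating KRAS and BRAF mutations downstream of EGFR and responds poorly to cetuximab, while MDA-MB-453 offers little target. There are also no immune effectors or complement present. Carrier toxicity is unlikely to shift the comparison.

Expect the cetuximab-to-plain IC50 ratio to be below 1 in MDA-MB-231 and close to 1 in MDA-MB-453. The gap may be modest, since drug leaking over 48 hours enters cells regardless of targeting.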